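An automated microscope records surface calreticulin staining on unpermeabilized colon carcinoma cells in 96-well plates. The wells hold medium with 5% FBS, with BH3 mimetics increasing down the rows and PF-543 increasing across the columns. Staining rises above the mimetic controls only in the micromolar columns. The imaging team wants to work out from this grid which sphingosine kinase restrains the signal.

Start from the supply of sphingosine-1-phosphate (S1P):

Available S1P ≈ SphK1 contribution + SphK2 contribution + serum contribution.

Nanomolar PF-543 removes only the first term. The third may keep staining unchanged, so a micromolar threshold cannot establish that the second matters.

Therefore, minimize the third. Rinse and treat in 5% delipidated FBS, keeping ordinary FBS wells alongside. Within each medium, choose a submaximal mimetic row and calculate E = intensity with 100 nM PF-543 / intensity without it. E reliably above 1 after delipidation supports SphK1 inhibition being sufficient. Masking remains unproven, so check whether restoring albumin-bound S1P returns E toward 1.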